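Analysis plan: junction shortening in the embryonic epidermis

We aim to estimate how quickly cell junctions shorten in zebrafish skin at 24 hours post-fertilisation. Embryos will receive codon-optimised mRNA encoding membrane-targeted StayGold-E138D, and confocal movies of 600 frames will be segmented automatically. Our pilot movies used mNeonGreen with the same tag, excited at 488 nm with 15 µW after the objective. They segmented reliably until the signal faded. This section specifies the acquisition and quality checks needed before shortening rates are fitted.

Acquisition will provisionally use 30 µW, because segmentation depends on signal and E138D is about half as bright as mNeonGreen in such embryos. Purified-protein figures suggest reducing power, but even a cautious discount on them can leave the requirement underestimated twofold. Faint junctions would then drop out and bias the rates. Substituting mStayGold would return us to 15 µW, whereas mBaoJin would also need an increase.

These starting values come from one confocal system, so we will verify ours first. Identically tagged and optimised green constructs will each be co-injected at the one-cell stage with membrane-targeted mScarlet3, at about 40 pg per mRNA. We will image three fields in about 20 embryos per construct at fixed settings, subtract laser-off backgrounds and average green/red ratios within embryos.

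With B defined as E138D's mean ratio divided by mNeonGreen's, final power will be 15 µW/B, provided excitation remains below saturation. Rates will be fitted only after raw signal and segmentation match the pilot. E138D should still fade more slowly, which triplicate movies at matched initial signal will check.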